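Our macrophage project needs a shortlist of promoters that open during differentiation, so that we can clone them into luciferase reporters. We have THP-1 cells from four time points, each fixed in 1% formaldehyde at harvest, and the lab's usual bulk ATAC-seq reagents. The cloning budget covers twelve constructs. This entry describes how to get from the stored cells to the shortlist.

1. Tagment at 55 °C for 30 minutes. The customary 37 °C suits native nuclei, but after fixation, 55 °C gives about 1.5-fold higher transcription start site (TSS) enrichment, helping candidate promoters stand out.
2. Try both temperatures on spare nuclei before committing the series, because the evidence comes from one cell line. Compare TSS enrichment.
3. Order extra sequencing, since heat increases mitochondrial reads. The slight loss of enhancer coverage is acceptable here.
4. Rank promoters only across libraries made at one temperature, because temperature itself shifts apparent accessibility.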